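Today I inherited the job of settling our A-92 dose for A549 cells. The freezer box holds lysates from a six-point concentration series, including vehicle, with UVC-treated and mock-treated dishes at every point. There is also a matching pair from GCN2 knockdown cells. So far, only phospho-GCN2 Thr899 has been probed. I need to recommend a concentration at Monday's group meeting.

That band comes from GCN2 phosphorylating itself, which can continue after A-92 has stopped it phosphorylating eIF2α. If I chase its disappearance, I could overdose the cells or wrongly declare the compound inactive.

So I need phospho-Ser51 over total eIF2α from these lysates. I'll recommend the smallest dose that flattens the UVC response while its mock-treated partner stays at baseline, even if Thr899 is still dark. Other groups have had varying results, so I'll check that our knockdown loses the Ser51 response too before trusting my choice.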